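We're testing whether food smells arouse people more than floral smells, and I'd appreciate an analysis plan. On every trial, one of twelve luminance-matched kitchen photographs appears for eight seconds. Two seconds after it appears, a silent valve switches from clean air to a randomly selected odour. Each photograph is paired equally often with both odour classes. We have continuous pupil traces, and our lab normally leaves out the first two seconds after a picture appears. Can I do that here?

Your usual window fits this design. The thing to ask before removing early samples is whether the conditions could already differ during them. They can when the comparison is between visual categories, such as movies and motion illusions. Those may drive the pupil apart within roughly 350-500 ms even at matched luminance, and a late window then throws away part of the effect.

In your experiment, the valve does not switch until two seconds have passed. Up to that moment, both conditions consist of the same photographs and clean air, and participants cannot tell which smell is coming. The omitted stretch therefore contains no response to that trial's odour, and any picture-specific reaction is balanced across conditions.

Clean blinks in your normal way and subtract the mean diameter just before the valve switches. Average from two to eight seconds on every trial. Then calculate each participant's food mean and floral mean, and report the paired difference with its confidence interval. Plot the two average traces with the valve time marked.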